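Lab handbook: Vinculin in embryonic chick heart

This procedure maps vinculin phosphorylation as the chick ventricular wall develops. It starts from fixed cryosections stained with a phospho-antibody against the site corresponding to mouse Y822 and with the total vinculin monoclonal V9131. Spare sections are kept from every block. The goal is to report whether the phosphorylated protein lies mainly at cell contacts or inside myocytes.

1. Keep puncta lacking V9131. In developing mouse heart, this antibody misses the mainly cytoplasmic pY822 pool, possibly through altered conformation. Chick needs its own check.
2. Outline myocytes with alpha-actinin and junctions with N-cadherin on phospho-stained spares, because a vinculin mask could discard most real signal.
3. Image whole cells in single confocal planes to resolve interior puncta.
4. Check specificity with phosphatase and a second phospho-antibody, since overlap cannot decide it. Both are weaker than a non-phosphorylatable mutant.
5. Divide mean junctional by mean cytoplasmic phospho-intensity, after subtracting background, to measure localization independently.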